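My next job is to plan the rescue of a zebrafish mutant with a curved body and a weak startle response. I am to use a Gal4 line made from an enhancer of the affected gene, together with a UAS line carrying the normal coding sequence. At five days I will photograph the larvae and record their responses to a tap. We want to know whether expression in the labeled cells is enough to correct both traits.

What would I conclude from straight fish that still startle poorly? My instinct would be to blame missing cells, weak expression or a late start. All three explanations assume that the Gal4 line does nothing except switch on the UAS.

I should not assume that of a driver taken from the gene's own enhancer. In flies, R18A01 drivers, which carry a piece of Lgr3, disrupt glue spreading on their own. Puparium shape is untouched, so rescue looks complete for shape and poor for behavior. I have no evidence that this carries over to our fish, and even another Lgr3 fragment, R19B09, leaves spreading intact. I need to check our particular line.

First, I will cross a heterozygous Gal4 carrier to wild type, with neither the mutation nor the UAS rescue transgene in the cross. That gives me carriers and noncarriers in one clutch.

Second, I will raise them together, measure curvature and startle in each larva, and genotype afterward so that my scoring is blind.

Third, I will compare the siblings one trait at a time. A dish of straight fish cannot clear the driver for a behavioral assay. Poor startle in carriers alone would show that the line interferes.

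Fourth, if I see that, I will need a different tool, because the control only exposes the trouble. Another insertion of the same enhancer is a poor bet, given that the fly defect persists with a different site and activator. I will look for an unrelated enhancer active in the candidate cells, confirm that its driver is harmless alone, and repeat the rescue with the original construct bred out. Any additional cells it labels will limit how precisely I can assign the function.

So the outcross goes first. If carriers behave normally, I keep the line and pursue any shortfall through coverage, dose and timing. If they startle poorly, I replace it before hunting for other cells.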